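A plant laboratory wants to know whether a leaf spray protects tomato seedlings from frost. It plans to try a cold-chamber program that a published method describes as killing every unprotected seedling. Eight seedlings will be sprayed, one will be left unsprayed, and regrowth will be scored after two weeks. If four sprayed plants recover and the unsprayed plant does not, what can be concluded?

Start with how the counts arise. If unsprayed seedlings survive independently with probability p, all n of them die with probability (1 − p)ⁿ. Setting this equal to 0.05 gives the one-sided 95% upper limit after n deaths and no survivors:

p = 1 − 0.05^(1/n).

One dead seedling therefore allows survival as high as 95%. Meanwhile, a useless spray leaves an average of 8p plants alive. At p = 0.5, you expect four sprayed survivors, and the lone control dies in half of all runs. The supposed result cannot establish frost protection.

Only assuming p = 0 makes it persuasive, and a published zero can itself rest on one comparable subject. That assumption is known to fail in African green monkeys, some of which survive a reportedly always fatal Nipah virus challenge untreated. How often it fails for frost is uncertain, but the equations are the same.

Lacking many consistent unsprayed deaths in this chamber, choose group sizes by calculating power over plausible values of p. Chill both groups together, and estimate protection as sprayed survival minus unsprayed survival.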